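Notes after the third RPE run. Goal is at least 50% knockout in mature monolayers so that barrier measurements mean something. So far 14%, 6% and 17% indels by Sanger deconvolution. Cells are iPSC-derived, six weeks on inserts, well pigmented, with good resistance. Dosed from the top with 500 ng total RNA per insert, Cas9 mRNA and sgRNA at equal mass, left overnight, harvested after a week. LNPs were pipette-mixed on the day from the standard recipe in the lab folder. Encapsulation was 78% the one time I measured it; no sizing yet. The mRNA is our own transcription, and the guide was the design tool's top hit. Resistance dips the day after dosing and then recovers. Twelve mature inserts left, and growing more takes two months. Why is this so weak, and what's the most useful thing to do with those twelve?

My best bet is poor delivery into mature RPE, which is a tight epithelium built to degrade what it swallows. But I haven't validated the guide, mRNA or particles, so I shouldn't spend any inserts until I have. They'll keep for another two weeks.

First I'll transfect an easy line such as HEK293T, crossing my mRNA and a commercial Cas9 mRNA with my guide, two alternatives and a proven control, all chemically modified. If only my guide fails, I replace it. If my mRNA lags, poor capping, truncation or dsRNA is likely, and buying it is the quickest fix. Then I'll test the best pair in LNPs, aiming for over 70% editing, a size near 100 nm or below, PDI under 0.2 and encapsulation above 85%. Pipette mixing could explain the scatter, so I'll borrow a microfluidic mixer and make one buffer-exchanged batch.

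Next I'll use six inserts, two each for the validated particles at 500 ng, the same with 1 µg/mL ApoE3 to help uptake, and ApoE3 with two doses four days apart. A seventh gets GFP LNPs with ApoE3, read by antibody staining because pigment obscures fluorescence. Sparse GFP would point to delivery, and then I'd try basal dosing or another ionisable lipid. Widespread GFP with poor editing would point to Cas9 expression, the locus, or a recipe that delivers GFP well but the longer Cas9 mRNA and its guide poorly. I'd judge any new formulation by editing in RPE, since the brightest need not edit best. I won't raise the single dose yet, given the resistance dip.

I'll harvest at two weeks, since indels accumulate slowly in nondividing cells, and use amplicon sequencing to count frameshifts. Melanin inhibits PCR, so the DNA needs an extra cleanup. The last five inserts are for confirming the winner, three with the target guide and two with a control guide, checking protein loss and measuring resistance after recovery.

I should also start new cultures today, and nucleofect some with Cas9 RNP before seeding. Provided the gene isn't needed for maturation, that's my surest route past 50%, and it costs the same two months.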